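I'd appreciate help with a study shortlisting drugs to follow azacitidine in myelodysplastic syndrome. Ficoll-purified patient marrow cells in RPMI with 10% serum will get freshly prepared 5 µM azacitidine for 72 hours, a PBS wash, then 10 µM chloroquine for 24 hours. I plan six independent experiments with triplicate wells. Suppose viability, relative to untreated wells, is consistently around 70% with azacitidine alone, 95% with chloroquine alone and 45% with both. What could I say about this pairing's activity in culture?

Azacitidine is incorporated into RNA and, in dividing cells, DNA, where it traps DNA methyltransferases. It breaks down within hours in warm medium, so a fresh dose acts mainly early, with consequences that unfold over the following days. Chloroquine accumulates in lysosomes and raises their pH, impairing the recycling on which stressed cells can depend. It is therefore plausible that a dose which barely affects untreated cells would harm pretreated ones.

The useful comparison is with independent action, for which surviving fractions multiply. Here, 0.70 × 0.95 predicts about 67% viability, and your 45% is roughly 22 percentage points lower. Put another way, chloroquine reduces viability by 5% on its own but by about 36% after azacitidine.

Primary marrow cells do die spontaneously over four days, and washing loses some more. Those losses are shared by wells taken through the same schedule, however, and your normalization accounts for them. Likewise, delayed azacitidine toxicity is already included in the azacitidine-only value read at 96 hours.

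For the analysis, average each set of triplicates, calculate the predicted combination value within each experiment, and compare predicted with observed values as six pairs. A consistent gap of this size should be convincing.

You could say that **azacitidine followed by chloroquine reduces the viability of patient marrow mononuclear cells substantially more than either drug alone, and more than independent action predicts**. That is synergy by the Bliss criterion at these concentrations and on this schedule, using a chloroquine dose that is nearly inactive alone. The pairing earns a place on your shortlist, and a concentration matrix would be the natural next step.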